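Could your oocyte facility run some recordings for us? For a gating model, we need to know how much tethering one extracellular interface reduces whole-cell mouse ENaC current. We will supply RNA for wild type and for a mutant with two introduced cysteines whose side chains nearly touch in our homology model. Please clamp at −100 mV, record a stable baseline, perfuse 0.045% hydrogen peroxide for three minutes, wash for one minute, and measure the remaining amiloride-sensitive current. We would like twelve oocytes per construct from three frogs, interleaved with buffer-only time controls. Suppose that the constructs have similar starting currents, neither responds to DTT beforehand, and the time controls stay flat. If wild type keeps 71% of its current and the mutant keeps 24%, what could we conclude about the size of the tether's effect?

Peroxide removes 29% of wild-type current, so the mutant's 76% loss cannot all belong to the tether. If the background effect acts independently and equally on both constructs, the mutant retains 0.24 divided by 0.71, or about 34%, of the current it would otherwise have. That is an additional reduction of about 66%.

The difference is unlikely to be a recording artefact. Flat, interleaved time controls exclude appreciable rundown from sodium loading at −100 mV, and measuring amiloride-sensitive current removes most oxidant-induced leak. Similar starting currents argue against a badly compromised mutant, while the lack of a DTT response suggests that few tethers exist beforehand. Twelve oocytes from three frogs should resolve a gap this large.

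Does the extra inhibition come from a bond between the two cysteines? Peroxide can also oxidise each thiol separately, eventually to sulfinic or sulfonic acid, placing a negative charge at an interface chosen for its likely role in gating. Wild type lacks both introduced thiols and cannot control for this. Proximity in a homology model makes a disulfide plausible, but side-chain positions in such models are uncertain. The wild-type response also shows that peroxide is doing something beyond the intended chemistry, and the mutations could amplify that effect.

These alternatives would give the same recordings with little or no tethering, and the gating model would then assign a large effect to a constraint that never formed. Conversely, if only some channels form the bond in three minutes, each tethered channel could be inhibited by more than 66%. The figure is consequently neither an upper nor a lower bound.

The data would firmly support greater peroxide sensitivity in the mutant, but would leave the tether's effect undetermined. The recordings should go ahead with two additions, namely both single-cysteine mutants and a DTT application after peroxide for every construct. If the single mutants resemble wild type and DTT reverses the extra loss, about two thirds becomes a defensible whole-cell estimate for this treatment.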